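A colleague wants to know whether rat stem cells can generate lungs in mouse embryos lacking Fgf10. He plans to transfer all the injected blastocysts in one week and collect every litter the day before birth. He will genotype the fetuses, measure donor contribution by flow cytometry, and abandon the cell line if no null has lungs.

This schedule could discard a capable line. Rat cells restore kidneys in Osr1-null mice only above roughly 30–40% tail chimerism, while embryos rich in rat cells never get beyond E14.5. Whether the heart or something else fails, a late harvest can miss the successes. Lungs need their own check, since those figures may not apply. He should compare survival, genotype, donor fraction and lung formation across ages, treating lungless weak chimeras as inconclusive. I recommend taking a few litters shortly after lung budding and two later, keeping his original date only if rescued nulls stay alive.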